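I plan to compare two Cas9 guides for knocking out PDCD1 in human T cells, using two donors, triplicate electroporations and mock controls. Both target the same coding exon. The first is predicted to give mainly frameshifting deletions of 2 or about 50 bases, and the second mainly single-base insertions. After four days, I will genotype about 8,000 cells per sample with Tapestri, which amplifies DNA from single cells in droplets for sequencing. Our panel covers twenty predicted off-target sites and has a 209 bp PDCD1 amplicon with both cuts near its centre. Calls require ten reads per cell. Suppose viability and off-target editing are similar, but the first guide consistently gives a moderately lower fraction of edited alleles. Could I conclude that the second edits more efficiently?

The edited fraction comes from reads that survive amplification, library cleanup and alignment, in cells that reach the ten-read threshold. Counting noise is small, since 8,000 cells give a standard error of roughly half a percentage point, and triplicates in both donors will reveal electroporation variability. Selective growth is also unlikely to explain the gap, because both guides disrupt the same exon, viability is similar and only four days pass.

Loss of a primer site would hide an edit. However, a central cut leaves about 100 bases on each side, so even a 50-base deletion running entirely one way should spare both primers.

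That deletion does shorten the amplicon from 209 to about 159 bp, whereas the second guide's product is 210 bp. Shorter templates often amplify better, but Tapestri libraries then undergo bead cleanups that remove short fragments such as primer dimers. Even with barcode and adapter sequence attached, a product below the panel's usual size range may be recovered poorly, and a long gap can cost further reads during alignment. A cell with two long deletions could then fall below ten reads and vanish, while one with a long deletion and an intact allele could be called unedited.

This loss would fall almost entirely on the first guide. Suppose both guides edit 80 of every 100 alleles, and half of the first guide's edits are long deletions. Losing all of those leaves 40 edited among 60 counted, or 67 percent, and losing half gives 75 percent. Either resembles a moderately weaker guide. Replicates would repeat the bias, and mocks contain no deletions to reveal it.

The lower fraction would not, by itself, show that the second guide edits more efficiently. Undercounting is a substantial risk, though its size is uncertain. Keep genomic DNA from the same samples and measure editing by Sanger sequencing and trace decomposition of a roughly 700 bp amplicon, ranking the guides only if the gap persists there.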